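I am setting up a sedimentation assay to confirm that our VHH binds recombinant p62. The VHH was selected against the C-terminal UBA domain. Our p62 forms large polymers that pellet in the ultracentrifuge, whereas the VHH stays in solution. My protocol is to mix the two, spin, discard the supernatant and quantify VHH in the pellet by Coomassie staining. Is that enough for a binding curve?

Keep the supernatant, and measure p62 in both fractions at every VHH concentration. Your assay assumes that p62 still pellets once bound. However, a UBA binder can dismantle the polymers despite sitting far from the PB1 domain that builds them. A tight binder could therefore leave very little VHH in the pellet and look like a failure.

Spin wild-type p62 alone and the assembly-defective K7A/D69A mutant to establish the two extremes, and include VHH alone. Hold p62 constant and raise VHH to an excess over subunits, keeping free VHH well above the expected dissociation constant. Load equivalent shares of input, pellet and supernatant.

If full-length p62 moves into the supernatant as the mutant does, suspect disassembly and confirm it by counting large particles in negative stain. On a sizing column, the same change would appear as later elution. In that case, measure affinity with the isolated UBA domain by a method that needs no pelleting.

This behavior is known for just one nanobody. If your p62 pellets equally throughout, co-sedimentation remains usable.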